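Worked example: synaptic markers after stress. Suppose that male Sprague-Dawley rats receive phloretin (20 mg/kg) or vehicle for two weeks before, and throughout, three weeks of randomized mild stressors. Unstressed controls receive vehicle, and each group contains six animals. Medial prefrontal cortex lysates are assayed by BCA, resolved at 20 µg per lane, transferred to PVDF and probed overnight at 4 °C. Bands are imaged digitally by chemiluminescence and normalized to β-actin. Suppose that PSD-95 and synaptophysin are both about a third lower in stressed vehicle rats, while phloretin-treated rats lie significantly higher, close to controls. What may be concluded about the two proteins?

The main question is whether band intensity still follows abundance at 20 µg per lane. As rough estimates, that load contains tens of nanograms of each synaptic protein and a few hundred nanograms of actin. PVDF binds around 100 to 200 µg per square centimetre, or several micrograms over a band's area, so membrane capacity is unlikely to be limiting. Antibody binding or the chemiluminescent reaction could flatten sooner, especially for actin. However, flattening of the target signals would shrink a difference, making the true loss greater than a third. It could flatter the completeness of recovery, but would preserve the order of the groups.

A saturated actin band would also correct poorly for loading. To create this pattern, though, the stressed vehicle lanes would have to receive about a third less protein selectively, whereas BCA and pipetting errors are roughly 5 to 10% and should not follow treatment. Alternatively, actin itself would have to rise by about half with stress and return with phloretin. That is unlikely for so abundant a protein and would be apparent in responsive raw bands.

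You can conclude that stress lowered PSD-95 and synaptophysin in medial prefrontal cortex, and that phloretin largely prevented the decrease. Prevention is the right description because dosing began before stress. Treat the one-third figure as approximate unless a lysate dilution series establishes linearity. The result is consistent with preservation of both postsynaptic and presynaptic material, although lysate abundance does not itself measure synapse number or function.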